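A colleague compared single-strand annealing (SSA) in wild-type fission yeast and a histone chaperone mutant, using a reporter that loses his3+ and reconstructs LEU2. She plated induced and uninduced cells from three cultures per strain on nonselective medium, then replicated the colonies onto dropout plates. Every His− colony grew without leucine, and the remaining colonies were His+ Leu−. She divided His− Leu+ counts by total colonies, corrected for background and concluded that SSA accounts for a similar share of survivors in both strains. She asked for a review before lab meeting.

Her scoring is appropriate, and she can use the plate counts as they stand.

This kind of assay can mislead when colonies lose the histidine marker but also fail to grow without leucine. Such colonies may contain a correctly annealed LEU2, particularly in resection or chromatin mutants, so they need junction sequencing before anyone calls them end joining. Here, however, every His− colony grew without leucine. There is no double-negative class in which SSA products could be hidden, and therefore nothing to recover or reclassify.

She can finish the ordinary analysis as follows.

1. Tabulate total colonies and His− Leu+ colonies for each culture, keeping induced and uninduced samples apart. Take the totals from the nonselective masters that were replicated.

2. Divide His− Leu+ colonies by that total to obtain the SSA frequency for each sample.

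3. Correct each induced value using its matched uninduced control, as she has done, and show the background values so that readers can judge their size.

4. Calculate survival as induced plating efficiency divided by uninduced plating efficiency, allowing for dilution. Report it separately, because two strains can have the same share of SSA among survivors while differing in how many cells survive.

5. List the His+ Leu− colonies as retaining the parental markers. Their phenotype does not say whether the site was ever cut.

6. Plot all three cultures for each strain, and give the difference between strains with a confidence interval. The independent culture is the unit of replication.

Her conclusion is properly limited to the proportion of survivors repaired by SSA. It makes no claim about repair speed, so it needs no time course. With the variation between cultures shown, the comparison is ready to present.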